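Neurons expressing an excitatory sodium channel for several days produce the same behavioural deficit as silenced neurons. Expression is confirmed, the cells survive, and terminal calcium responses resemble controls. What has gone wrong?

The channel may have silenced the neurons. Normal terminal calcium doesn't establish normal spiking or transmitter release. I'd consider these explanations, in order:

1. Spiking is suppressed. In fly Kenyon cells, days of NaChBac expression can nearly abolish spikes while terminal calcium recovers, probably because slow plateaus still open calcium channels and the terminals compensate. Other neurons can be excited, so check yours.
2. The synapse has adapted, with reduced release or postsynaptic sensitivity. Stimulate the neurons while recording from their targets. A weak response despite normal presynaptic spiking supports this, and shorter or weaker expression should lessen it.
3. The behaviour needs patterned activity within a narrow range, so either manipulation impairs it. Record voltage during a natural stimulus. Acute optogenetic activation should reproduce the deficit immediately, in which case try graded stimulation.
4. Expression has altered wiring or affected other cells. Check terminal anatomy and basic movement, then use a narrower driver or induce after development.

I'd start with current clamp at the behavioural time point, comparing spikes against injected current in about ten cells each from expressing animals and identically treated controls. Count only fast spikes, scoring plateaus separately. If you can't patch, image the cell bodies, including non-responders, since their responses can stay reduced when terminals recover. If spiking is suppressed, choose another activator and validate it likewise. Weaker expression might help but needs testing, and shorter induction may still suppress firing.

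If firing is increased, compare acute activation with about 12 hours, one day and several days of expression. An immediate deficit favours disrupted signalling, while a delayed one favours adaptation. Also recheck raw baseline fluorescence, since normalising can conceal raised resting calcium. Until you have recordings, describe the manipulation as channel expression rather than hyperactivity.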